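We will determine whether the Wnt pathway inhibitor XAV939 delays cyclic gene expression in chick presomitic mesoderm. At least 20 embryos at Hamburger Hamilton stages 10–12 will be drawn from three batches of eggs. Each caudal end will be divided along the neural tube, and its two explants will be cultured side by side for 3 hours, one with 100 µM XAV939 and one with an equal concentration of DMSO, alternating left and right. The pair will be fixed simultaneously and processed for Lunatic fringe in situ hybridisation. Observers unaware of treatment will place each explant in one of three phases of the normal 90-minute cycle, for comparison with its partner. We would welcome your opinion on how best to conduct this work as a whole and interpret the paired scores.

The comparison depends on the two halves staying in phase after separation. They should, because left and right presomitic mesoderm oscillate synchronously and keep time autonomously over two cycles. Both halves share the cut and solvent, while alternating sides and blind scoring prevent occasional mismatches from favouring either treatment. The design is sound.

Keep each pair at the same temperature and develop their staining together. Classify treated halves as behind, level or ahead, noting new somite boundaries to resolve direction, since phases repeat. Apply a sign test to discordant pairs and report counts by batch. A consistent one-phase lag would show that XAV939 delays cyclic expression, by very roughly 30 minutes over three hours.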